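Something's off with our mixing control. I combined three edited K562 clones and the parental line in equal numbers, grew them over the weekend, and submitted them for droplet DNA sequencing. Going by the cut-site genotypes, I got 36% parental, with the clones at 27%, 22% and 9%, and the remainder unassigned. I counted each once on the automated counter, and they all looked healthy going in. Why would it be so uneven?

Most likely the lines grew at different rates, with counting error on top. K562 doubles roughly daily, so over three days a clone doubling every 36 hours ends up at half the abundance of one doubling every 24, while looking perfectly healthy.

1. Growth differences could explain both the high parental share and the 9% clone. Count each line separately for three days to check, and mix immediately before submission next time.

2. Single counts can easily be off by 10 to 20%, enough to explain 27% versus 22%, but probably not 9%. Count log-phase cultures in triplicate, resuspending just before sampling.

3. Genotyping may undercount one clone. A large deletion can prevent amplification, and short single-cell amplicons may miss deletions over roughly 40 bp even with both primer sites intact, so check the low clone's deletion sizes. Dropout can make heterozygous cells look parental, which would also raise that share. Inspect the unassigned cells, although even all 6% would only bring the low clone to 15%.

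The quickest way to separate culture from assay is bulk amplicon sequencing or ddPCR on any leftover mixture. If that shows the same skew, the mixture was probably uneven. If it disagrees, run the low clone alone to see how it gets called.

For the repeat, save a pellet at mixing and cryopreserve spare aliquots, so you have a measured composition and a reusable control.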